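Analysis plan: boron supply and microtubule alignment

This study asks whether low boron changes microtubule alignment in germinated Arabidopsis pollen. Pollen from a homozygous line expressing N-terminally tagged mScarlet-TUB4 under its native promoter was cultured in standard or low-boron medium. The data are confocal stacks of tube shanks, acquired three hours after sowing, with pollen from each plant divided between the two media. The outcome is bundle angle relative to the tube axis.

We will measure bundle angles directly from the existing mScarlet-TUB4 stacks, blind to medium, and compare plant means in a paired analysis. Tagged tubulin is largely diffuse in grains, so following hydration would call for a LAT52-driven MAP4 microtubule-binding domain marker. Our measurements concern only tubes, where this fusion labels microtubules, and the line is therefore suitable. Because marker performance is inconsistent between laboratories, the analyst will verify that control shanks show distinct filaments during routine image checks. We will report the mean angle difference with its confidence interval.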